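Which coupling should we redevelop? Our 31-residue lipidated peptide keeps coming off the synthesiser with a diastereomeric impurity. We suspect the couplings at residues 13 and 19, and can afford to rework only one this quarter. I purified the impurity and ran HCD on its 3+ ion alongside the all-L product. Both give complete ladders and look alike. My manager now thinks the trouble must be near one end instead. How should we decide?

Don't choose a coupling from those spectra. A 3+ precursor can fragment thoroughly and still hide a central D-residue, so both suspects remain. Its lower proton mobility is no guarantee of stereochemical sensitivity.

Rerun both samples using 4+, starting at 20% normalised collision energy, with about twenty spectra each. Match b and y ions within 10 ppm, keep fragment charges separate, and divide each intensity by the matched total. For every doubly charged y ion, subtract the product's mean from the impurity's and apply a t-test. Check that separate product runs give differences near zero.

The strongest significant gain should come from cleavage about one or two bonds C-terminal to the inversion. Because y(n) forms after residue 31 − n, a gain at y18 or y17 points towards residue 13, while y12 or y11 points towards residue 19.

Allow a window of about three residues. This behaviour is established for only one peptide, so make the indicated epimer and compare it before reworking anything. A flat 4+ profile would be inconclusive, since sites near the ends can escape detection.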